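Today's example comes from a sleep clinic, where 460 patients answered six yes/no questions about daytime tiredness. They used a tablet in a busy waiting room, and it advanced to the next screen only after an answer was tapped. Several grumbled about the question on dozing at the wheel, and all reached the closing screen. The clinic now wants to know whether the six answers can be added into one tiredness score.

Answers like these arise, on the Rasch account, when a person with tiredness θ meets a question of difficulty δ and says yes with probability p = 1/(1 + exp(δ − θ)). Some surprising answers therefore belong in the table.

Trouble comes when an analyst fills skipped questions with whichever answer is likeliest for that person and item. Those entries never surprise, refitting cannot absorb their regularity, and a fit test may reject a true model much of the time. With gaps, you would fit only the recorded answers or draw replacements at random with probability p.

But remember the tablet. It demanded an answer on every screen, and everybody finished. Every entry came from a patient, so we proceed normally.

Fit the model to the whole table by marginal maximum likelihood. Run Q1, which compares observed and expected yes counts for each item within score groups, and report scalability H and person separation reliability. If Q1 rejects, take it seriously and inspect the items. If fit and reliability are adequate, you have support for the total score.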